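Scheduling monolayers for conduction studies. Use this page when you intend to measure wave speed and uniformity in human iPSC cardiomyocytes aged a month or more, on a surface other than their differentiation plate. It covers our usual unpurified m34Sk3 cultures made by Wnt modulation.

A quick reading can blame a treatment for slow, broken waves that came from replating on day 21 or later.

1. Replate every group on the same day, by day 18. Early sheets conduct uniformly, whereas late ones form clusters. My own suspicion is that older cardiomyocytes lose the knack of building pathways.
2. Keep undissociated wells of matching age. They stay uniform and provide your reference.
3. Age the sheets on the recording surface for at least ten days, and measure them there, so that no late transfer is needed.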